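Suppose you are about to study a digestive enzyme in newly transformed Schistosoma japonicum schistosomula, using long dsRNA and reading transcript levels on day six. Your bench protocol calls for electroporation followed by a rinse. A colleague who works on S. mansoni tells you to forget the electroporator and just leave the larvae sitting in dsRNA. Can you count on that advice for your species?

Start with what your colleague has right. In fresh S. mansoni larvae, pulsing and rinsing leaves gut transcripts almost intact and removes only around half of a tegument transcript. Leave the dsRNA in the dish, with no pulse, and both drop by upwards of three quarters. So you have good reason to distrust your rinse, which could make an easy target look resistant.

How far does the remedy carry? Even in S. mansoni, some other genes are only halved by soaking, and the experience of different labs is mixed. Your species might respond just as well, but you must establish that before you depend on it.

Split each of at least two batches three ways. Soak one portion in 30 µg/ml long dsRNA for six days, put another through your bench protocol, and pulse the third but keep it in the same soaking dose. Pair each with an irrelevant-dsRNA control, then run qPCR. Choose the plain soak if it silences your enzyme well enough and equals the others, and otherwise take the method that performs best.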